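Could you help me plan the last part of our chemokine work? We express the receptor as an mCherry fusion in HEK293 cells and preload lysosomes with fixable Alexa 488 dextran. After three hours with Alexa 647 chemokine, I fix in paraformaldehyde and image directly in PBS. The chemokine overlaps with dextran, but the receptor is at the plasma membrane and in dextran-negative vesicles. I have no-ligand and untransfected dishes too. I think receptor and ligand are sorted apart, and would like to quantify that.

Your reading is reasonable, and you can use the images you have. An apparently empty lysosome is suspect when the receptor carries an acid-sensitive tag such as EGFP. That tag can stay dark even in fixed cells held in neutral buffer, possibly through residual acidity, and needs checking after permeabilization at neutral ph. Your fusion uses mCherry, which remains fluorescent at lysosomal pH, so there is no reason to add a saponin comparison.

First, confirm that all dishes were acquired with the same settings and that the signals are not saturated. Use singly labelled samples to check for bleed-through between the red and far-red channels.

Second, draw lysosome masks from the dextran channel alone, so that neither receptor nor chemokine influences which objects you select.

Third, subtract local background and measure both signals inside the masks. Use the untransfected dishes to set the detection threshold for mCherry.

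Fourth, divide each lysosomal signal by its whole-cell total. Compare the receptor fraction with and without chemokine, and summarize by independent experiment. A large ligand fraction alongside a receptor fraction that stays at baseline supports separate sorting.

Fifth, add earlier and later time points. Seeing the two together in early vesicles and apart afterwards would strengthen your interpretation and guard against missing slower delivery. Anti-receptor staining and a dish treated with lysosomal protease inhibitors will check that the tag represents the receptor faithfully.

Finally, measure total receptor over 24 hours by immunoblotting, or by flow cytometry with a probe that does not compete with chemokine. Falling levels would point to degradation, while stable levels would fit your model without proving it.

If these agree, report that the chemokine reached lysosomes without detectable receptor accumulation, and state that you imaged mCherry in fixed, unpermeabilized cells.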